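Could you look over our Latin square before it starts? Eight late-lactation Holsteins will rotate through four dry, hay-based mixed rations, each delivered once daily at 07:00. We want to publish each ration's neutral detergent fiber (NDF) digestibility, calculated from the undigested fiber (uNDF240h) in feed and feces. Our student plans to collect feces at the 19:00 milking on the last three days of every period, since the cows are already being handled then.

Fecal uNDF240h rises and falls each day in cows fed this way, typically bottoming out 0–4 hours after delivery and nearing its peak at 12 hours. Because fecal NDF changes proportionally less, calculated digestibility moves with it. Your 19:00 samples would probably put the rations about one to three points too high. A Latin square balances cows and periods, but it cannot remove an error present in every cell.

Keep the evening collection and add one at 07:00, as the next feed arrives. Pool equal dry weights of these 12- and 24-hour samples over the three days, by cow and period. If only one visit is possible, go at 15:00, eight hours after feeding. Using dry matter concentrations, calculate:

NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].

Support for these times is limited. During the first period, compare your schedule with composites collected every three hours around the clock from several cows, and shift it if the differences consistently point one way.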